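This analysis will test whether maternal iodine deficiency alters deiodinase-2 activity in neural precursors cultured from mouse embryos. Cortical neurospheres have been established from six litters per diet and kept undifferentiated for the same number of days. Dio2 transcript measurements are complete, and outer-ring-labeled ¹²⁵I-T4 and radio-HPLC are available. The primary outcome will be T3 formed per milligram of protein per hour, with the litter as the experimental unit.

Enzyme capacity will be measured in sonicated spheres. Precursor-rich cerebral organoids can have active enzyme yet release no detectable T3, possibly through retention, so medium alone could conceal a diet effect. Whether mouse neurospheres behave likewise is uncertain, and we will check by pairing medium and sonicate assays.

Pilot reactions will contain tracer, 1 nM T4, 20 mM dithiothreitol, and 10 nM unlabeled T3 to shield the product from deiodinase-3. After two hours at 37°C, we will methanol-extract each complete reaction and quantify labeled T3 against tissue-free blanks.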